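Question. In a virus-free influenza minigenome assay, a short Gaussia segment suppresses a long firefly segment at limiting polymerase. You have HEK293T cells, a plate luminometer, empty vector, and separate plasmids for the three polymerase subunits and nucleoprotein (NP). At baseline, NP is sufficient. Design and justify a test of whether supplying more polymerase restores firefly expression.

Model answer. The tempting readout is one signal divided by another, but both depend on the component being varied. Division cancels a shared influence only when it affects both signals proportionally. Otherwise the quotient moves for reasons of its own. Calcium imaging with Fura-2 illustrates this: its two signals can fade unequally, so their ratio drifts even at constant calcium.

Here, balance is measured as R = (firefly together/Gaussia together)/(firefly alone/Gaussia alone). If added polymerase disproportionately lowers firefly alone, R rises, and a loss of expression could be reported as restoration.

It is an observed property of this assay that increasing polymerase without NP can lower output, particularly from the longer reporter, while raising R. Probably NP ceases to be sufficient, but this is unproven. Rescue has been seen only with both increased.

I would therefore test baseline, extra NP, extra polymerase and a proportional increase in both, equalising DNA with empty vector. Each condition would include replicate wells of each reporter alone and both together. I would report every raw signal relative to its baseline beside R, and conclude that expression was restored only if raw firefly increased in the mixed wells.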